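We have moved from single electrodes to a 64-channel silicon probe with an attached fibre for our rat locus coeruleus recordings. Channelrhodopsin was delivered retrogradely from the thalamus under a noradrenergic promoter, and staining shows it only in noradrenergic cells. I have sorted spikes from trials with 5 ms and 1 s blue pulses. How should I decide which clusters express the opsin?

Use the 1 s trials. Tag clusters whose firing consistently exceeds the preceding second (paired permutation test, say p < 0.01) and whose evoked and spontaneous waveforms match, even if 5 ms pulses do nothing. Latency and jitter largely reflect photocurrent size, so demanding short-pulse locking loses roughly a third to a half of excited cells. Indirect excitation is unlikely because these neurons appear to inhibit their untransduced neighbours. Evidence is limited and results differ between labs, so check that some adjacent clusters stay flat or slow down, and confirm critical identities by collision testing.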